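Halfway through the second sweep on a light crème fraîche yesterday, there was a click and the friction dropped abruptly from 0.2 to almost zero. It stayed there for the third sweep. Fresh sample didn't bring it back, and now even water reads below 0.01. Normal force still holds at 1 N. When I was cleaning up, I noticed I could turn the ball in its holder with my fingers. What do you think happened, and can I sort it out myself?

The ball has almost certainly come loose in its holder, and you can probably fix it yourself. The click was the clamp slipping or the adhesive letting go. The shaft now turns around a ball that stays put against the specimens, so you measure very little torque, while the load is still transmitted and normal force looks fine.

To confirm it, draw a pen line across the ball and holder, away from the contact, and run briefly with water at 1 N. If the marks separate, the ball is slipping.

Take the holder off the instrument before working on it, to protect the bearing and torque sensor. If it has a collet, nut or grub screw, remove the ball, wash both parts with detergent, rinse with water and isopropanol, and dry them, since any fat will let it slip again. Look for cracks and stripped threads, replace the ball if it's scored or chipped, and retighten as the manual specifies, going gently with glass. If the ball was glued or pressed in at the factory, a replacement or manufacturer's repair is the better route because centring matters. Regluing with a little fully cured epoxy can serve as a stopgap, provided the ball runs true.

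After refitting, check for wobble at slow speed, put in fresh specimens, and redo the zero gap and usual adjustments. Then run water or your reference oil and compare it with your earlier values. If the marks stay aligned but friction is still near zero, check the shaft coupling and that the lower holder is secure. If those are sound, test a viscosity standard in an ordinary geometry if you can, and call service if that also reads low.

Discard everything from the second sweep onwards, and repeat that loading, since the ball may have been creeping before it let go. A gentle twist of the ball at each cleaning, with the holder off the instrument, will catch it early next time.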